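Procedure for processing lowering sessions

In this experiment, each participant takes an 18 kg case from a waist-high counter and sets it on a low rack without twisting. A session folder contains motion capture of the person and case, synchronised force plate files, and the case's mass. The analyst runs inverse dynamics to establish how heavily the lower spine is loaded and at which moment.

1. Quarter each handling phase. Hand forces calculated from mass are unreliable in the outer quarters, when the counter or rack shares the weight.
2. Label peaks there provisional, since they tend to be inflated, by up to roughly a quarter, and displaced towards the transfers.
3. Verify them with handle load cells, or check that the largest vertical pelvis residual (the artificial balancing force) stays under 5% of peak net external force. Whole-phase averages can conceal brief errors.
4. Record what you find, because evidence from other labs is mixed.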